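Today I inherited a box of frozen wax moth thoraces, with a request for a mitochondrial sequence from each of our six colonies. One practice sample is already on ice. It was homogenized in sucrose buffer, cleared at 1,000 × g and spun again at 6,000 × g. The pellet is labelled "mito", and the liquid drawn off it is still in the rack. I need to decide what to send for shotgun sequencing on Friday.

Sending "mito" would probably buy me no more mitochondrial reads than whole thorax, perhaps fewer. Much moth nuclear DNA escapes the first spin and lands in that pellet. I need the leftover liquid, so I'll spin it at 13,000 × g for 10 minutes at 4 °C and extract what settles.

The 6,000 × g setting comes from just one species. I'll therefore try 2,000–8,000 × g on spare material, compare both pellets with homogenate by mitochondrial and single-copy nuclear qPCR, and adopt whichever force gives the richest final pellet with sufficient DNA.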